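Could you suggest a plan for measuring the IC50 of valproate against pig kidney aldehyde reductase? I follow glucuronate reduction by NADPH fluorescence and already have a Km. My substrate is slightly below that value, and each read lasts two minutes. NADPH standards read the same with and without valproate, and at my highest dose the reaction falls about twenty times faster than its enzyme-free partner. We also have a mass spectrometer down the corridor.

Fluorescence rates are trustworthy when enzymatic signal loss clearly exceeds background loss. Slow turnover combined with a quenching inhibitor can erase that margin, making it necessary to stop reactions and measure product by chromatography and mass spectrometry. Your inhibitor leaves the signal unchanged, and even your slowest reaction far outruns its blank, so keep the plate reader.

Run triplicate dilutions, subtract matched blanks from the initial slopes, and express the rates as percentages of the uninhibited control. Fit activity = 100/[1 + ([I]/IC50)^h], where h describes the steepness.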